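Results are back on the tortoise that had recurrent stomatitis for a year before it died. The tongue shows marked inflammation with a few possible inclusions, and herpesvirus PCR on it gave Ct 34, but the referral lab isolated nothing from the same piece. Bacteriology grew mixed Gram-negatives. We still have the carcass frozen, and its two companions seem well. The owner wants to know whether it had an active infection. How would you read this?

Active herpesvirus infection is plausible, and my best bet, but these results don't prove it. Ct 34 indicates little viral DNA, which fits either a chronic lesion or latent carriage. Failed isolation doesn't exclude infection, as culture is insensitive at that level. The mixed Gram-negatives are probably secondary invaders or post-mortem overgrowth.

1. Ask the pathologist to review the inclusions on deeper sections, with in situ hybridisation or immunohistochemistry if available. Virus within the damaged epithelium would be the best evidence of active disease.
2. Have the PCR repeated and the product sequenced, to confirm this weak result and identify the virus.
3. If doubt remains, sample oral lesion margins, oesophagus, lung, liver and brain from the carcass. Freezing spoils histology but preserves DNA. High loads in lesions would support activity, while traces alone favour carriage. Include ranavirus and Mycoplasma testing.
4. Treat the companions as possible carriers. Keep them away from other tortoises and arrange oral swab PCR and serology, repeated in six to eight weeks, because shedding is intermittent.

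For now, I would tell the owner: "We found evidence of herpesvirus, and it may well have caused the mouth disease, but we can't yet say it was active at death. The others could carry it while looking well."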